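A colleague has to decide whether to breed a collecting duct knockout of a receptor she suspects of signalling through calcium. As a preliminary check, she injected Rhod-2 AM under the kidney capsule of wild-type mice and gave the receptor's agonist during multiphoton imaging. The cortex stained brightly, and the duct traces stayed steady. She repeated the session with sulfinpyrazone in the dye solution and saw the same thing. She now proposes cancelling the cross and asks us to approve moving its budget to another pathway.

The breeding decision should wait, because these recordings probably contain almost no calcium signal from collecting ducts. Subcapsular Rhod-2 AM makes the cortex look well stained by filling proximal tubules, while the ducts remain nearly dye-free. Sulfinpyrazone does not overcome this, so the repeat offers no reassurance. The dye probably has trouble reaching the cells, although the cause is unsettled and the evidence is only qualitative. She can check today by comparing duct cytoplasm in injected and uninjected areas.

To obtain a result worth basing the budget on, she should repeat the work using micropuncture, treating these amounts as starting values.

1. Immobilise the exteriorised kidney within reach of a micromanipulator. Give a bolus of filterable green tracer and mark the distal segments that fill late.
2. Fill a sharp pipette, a few micrometres at the tip, with 100–200 µM Rhod-2 AM made from DMSO stock in saline.
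3. Infuse gently into those tubules or the interstitium next to them, at several places. If the capsule lifts, the tip is too superficial. Withdraw and allow 30 minutes.
4. Find branching ducts with cobblestone cells, and require preserved flow and cytoplasm distinctly above uninjected levels. Reject injured or speckled cells, and check that the signal lasts for a whole recording.
5. Film matching baseline and agonist periods at about 1 Hz, with separate vehicle mice. Measure lumen diameter as a rough guide to flow, and apply ATP locally at the end.
6. Compute background-subtracted F/F₀ using the intervals between peaks for F₀. Compare per-mouse changes in mean signal and peak frequency, without relying on the fraction of cells responding.

Successful loading brings the opposite risk. Some cells in freely flowing ducts roughly triple their fluorescence on their own, and one well-timed peak could wrongly justify months of breeding. An increase beyond baseline and vehicle, without an evident flow change, would support the cross. No increase in well-loaded, ATP-responsive cells would be a sound reason to reconsider it.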